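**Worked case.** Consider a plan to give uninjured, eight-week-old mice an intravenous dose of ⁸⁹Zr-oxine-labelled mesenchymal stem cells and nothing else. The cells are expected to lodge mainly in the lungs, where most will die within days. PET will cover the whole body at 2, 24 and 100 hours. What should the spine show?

The label here will last longer than its carriers. Released label accumulates in whatever binds it, creating an apparent population there. Thus fluorescent protein from a mouse tumour can collect on normal lymph node cells and suggest spread that has not occurred.

For zirconium, the collecting tissue is bone. Expect little spinal signal at first, followed by a rise that looks like migration from the lungs.

Free-isotope controls identify this artifact, but suppressing it takes a chelator. Inject deferoxamine intramuscularly at 50 mg/kg, half an hour ahead of the cells and three times daily thereafter. Live cells appear to keep their label, and bone signal should decline after about a day, although some background remains. The corresponding choice for ⁶⁸Ga is deferiprone, at 26 mg/kg by gavage.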